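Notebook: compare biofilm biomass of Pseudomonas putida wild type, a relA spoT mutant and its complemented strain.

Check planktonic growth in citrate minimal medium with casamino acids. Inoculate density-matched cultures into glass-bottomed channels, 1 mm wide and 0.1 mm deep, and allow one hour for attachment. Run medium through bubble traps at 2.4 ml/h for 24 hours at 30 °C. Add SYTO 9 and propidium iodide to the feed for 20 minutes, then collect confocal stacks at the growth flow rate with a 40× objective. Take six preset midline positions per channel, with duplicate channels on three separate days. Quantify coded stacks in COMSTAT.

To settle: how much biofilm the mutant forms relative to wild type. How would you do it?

What matters most is whether the biomass present at 24 hours is still on the glass when you image it. P. putida biofilms can disperse within minutes of carbon starvation, and the stringent response helps trigger that release. Stopping the flow or rinsing with buffer could therefore strip the wild type while sparing the mutant, creating a false excess. You stain in the feed and image at the growth flow rate, which avoids that trigger.

Starvation could still arise along the channel, or the flow could tear cells away. By my rough estimate, mean velocity is 7 mm/s, so medium crosses a channel a few centimetres long in seconds, making bulk depletion unlikely. Wall shear is roughly 0.3 Pa, which is appreciable but reasonable for attached pseudomonads. Any weaker adhesion under that shear is part of the phenotype, and the traps protect against scouring by bubbles.

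The mutant might also simply grow poorly, since cells lacking ppGpp often need amino acids. Casamino acids address that, the planktonic check will reveal any remaining defect, and complementation tests whether a difference belongs to the deleted genes.

At the detection stage, propidium iodide can displace SYTO 9 in damaged cells, but those cells remain visible in the red channel. Twenty minutes delivers only 0.8 ml, so tubing and traps may delay the dye, though this would be obvious at the microscope and the cells stay fed meanwhile. The shallow channel limits signal loss with depth, and preset midline positions avoid the slower flow beside the walls.

I would run it as written and report mutant biovolume per unit area relative to wild type, with the complemented strain alongside. I am fairly confident that the risk of strain-specific loss during measurement is low, and that the ratio will reflect attached biomass at 24 hours under this flow.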